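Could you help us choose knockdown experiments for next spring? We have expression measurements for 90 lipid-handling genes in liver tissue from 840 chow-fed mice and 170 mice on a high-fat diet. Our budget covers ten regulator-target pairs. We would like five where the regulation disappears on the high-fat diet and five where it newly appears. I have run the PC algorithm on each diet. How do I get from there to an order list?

Your order list needs two rankings, built differently. Simply comparing your graphs would waste knockdowns on weak shared edges that 840 mice reveal and 170 miss.

Refit PC on three collections of resamples, recording the fraction of fits containing each edge:

- H comes from drawing 170 high-fat mice with replacement.
- C comes from drawing 840 chow mice with replacement.
- M comes from drawing 170 chow mice without replacement.

Rank lost regulation by C − H. Keep the full chow size here, because cutting it usually erases more real signal than bias.

Rank gained regulation by H − M. Shrinking the chow group now tends to lower only what you subtract, leaving the high-fat evidence intact. Overall ranking quality, measured by AUROC, is usually as good or better.

With five slots per list, precision matters, so also try H − C for gains. Choose between them by precision-recall area on simulated network pairs with your group sizes, and set cutoffs there before ordering. These scores are heuristic, and some apparent losses may still be weak shared edges.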